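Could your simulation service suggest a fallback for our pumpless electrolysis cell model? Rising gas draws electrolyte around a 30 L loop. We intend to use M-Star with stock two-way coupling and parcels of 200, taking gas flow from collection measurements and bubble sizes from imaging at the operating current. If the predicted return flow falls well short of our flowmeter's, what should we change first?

Most people would question the bubble sizes, but you are measuring those under working conditions. We would start from the fact that the things doing the pumping are handled in bulk. When a bundle's force rises less than proportionally with its contents, every enlargement of the bundle discards more of the drive.

M-Star has used square-root scaling by default, so your 200 bubbles would lift electrolyte like fourteen. In pilot airlifts, just 50 per parcel halves circulation with little sign in kLa. We can't assume that figure for fine electrolytic bubbles, but suspect a shortfall that you might wrongly blame on channel resistance.

Check the third-law coupling exponent and set it to 1, using the smallest parcels you can afford. In a reduced model, compare both exponents with individual tracking. If this is the cause, only full coupling should match its mean velocity. Inspect for surface instability and gas fractions above one, which full coupling can produce in industrial vessels, and then return to the flowmeter comparison.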